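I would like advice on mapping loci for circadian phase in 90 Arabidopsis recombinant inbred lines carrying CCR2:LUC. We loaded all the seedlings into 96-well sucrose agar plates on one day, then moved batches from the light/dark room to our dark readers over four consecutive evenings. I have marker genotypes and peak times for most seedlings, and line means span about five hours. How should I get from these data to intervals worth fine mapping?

The usual route is to scan the line means directly, but yours mix genetics with waiting time. Each light/dark cycle in wells can delay phase by about an hour, so scheduling could contribute three hours of your spread. Waiting also increases damping, leaving later batches represented by their strongest seedlings. Real loci could be obscured or false ones suggested.

First plot second-peak phase, damping and failure percentage against cycles in wells, fitting one window of at least three cycles throughout. Include mean relative amplitude error, counting every failed fit as 1 and dividing by all seedlings. Higher values flag weaker rhythms.

A scan with batch as a covariate is provisional, because it cannot recover missing phases. Before fine mapping, measure the lines again with staggered sowings. Entrain on growth plates, load each batch at about six days old shortly before dusk, and record that evening. Randomize lines among batches and pursue intervals that persist.

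Do not simply subtract an hour per day. That estimate has narrow support, so test both parents, matched for age, after zero to three cycles.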